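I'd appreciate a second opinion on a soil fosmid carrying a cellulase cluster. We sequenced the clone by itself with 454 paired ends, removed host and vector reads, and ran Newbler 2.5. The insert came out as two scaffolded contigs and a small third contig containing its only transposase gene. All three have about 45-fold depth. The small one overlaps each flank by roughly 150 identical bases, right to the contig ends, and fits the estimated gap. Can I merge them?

Yes, merge the three contigs in the usual way, keeping one copy of each overlap.

A transposase contig needs special handling when reads from several loci have been collapsed into it. It then tends to have a multiple of the normal depth, and its tip may carry sequence from one locus that disagrees with the others. In that case, you would accept a partial overlap and trim the tip back in favour of the unique flank.

Your clone was assembled alone and contains the element once, so there is no second locus to contribute a foreign tip. The even depth and complete overlaps agree with that, and nothing needs trimming.

Orient the small contig to match the scaffold. Write out the left contig, append the small contig from just beyond the first overlap, and append the right contig from just beyond the second. Remap your reads and confirm that coverage is steady and that pairs span both junctions at the expected spacing. You can then annotate the cellulase cluster.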